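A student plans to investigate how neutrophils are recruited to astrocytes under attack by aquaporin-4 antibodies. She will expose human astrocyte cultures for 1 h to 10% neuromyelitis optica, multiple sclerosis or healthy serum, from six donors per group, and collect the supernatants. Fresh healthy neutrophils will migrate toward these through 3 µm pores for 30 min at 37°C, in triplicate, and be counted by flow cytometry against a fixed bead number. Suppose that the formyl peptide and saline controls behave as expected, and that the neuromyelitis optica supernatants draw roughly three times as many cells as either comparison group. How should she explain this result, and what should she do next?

If the conclusion eventually proved wrong, the likeliest overlooked step would be serum carryover. Every supernatant contains 10% donor serum, and the formyl peptide and saline controls show only that the neutrophils and chambers work. They cannot show where an attractant originated.

Attractants common to all sera, including those formed during clotting, are covered by the healthy and multiple sclerosis groups. To explain the result, neuromyelitis optica sera would need a disease-specific excess sufficient to triple migration after tenfold dilution. Circulating cytokines, typically at picograms to tens of picograms per millilitre, would generally be too dilute. Pre-existing C5a is more credible, but is rapidly converted to a weaker form and cleared in the body.

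By comparison, 10% serum contains roughly 40 nM C5. Antibody bound to astrocytes need only trigger cleavage of a few per cent to generate chemotactic amounts. This can happen within an hour, which is short for substantial new chemokine production. Carryover may therefore contribute, but is the less likely source of the whole difference.

She should report that neuromyelitis optica serum–astrocyte supernatants recruit more neutrophils, most probably because aquaporin-4 antibodies activate complement and generate C5a and its des-Arg form. Next she should measure C5a and block neutrophil C5aR1, which should remove much of the excess while sparing the formyl peptide response. The same sera incubated without astrocytes would confirm where the activity arises, and IgG depletion or aquaporin-4-deficient astrocytes would test its antibody dependence.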